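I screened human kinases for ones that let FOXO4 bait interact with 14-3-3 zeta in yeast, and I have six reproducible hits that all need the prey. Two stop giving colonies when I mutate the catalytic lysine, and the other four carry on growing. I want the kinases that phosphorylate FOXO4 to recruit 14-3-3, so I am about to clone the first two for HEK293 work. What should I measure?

Your prey is a 14-3-3 protein, and that family binds many kinases. Any of your other four could be tethering it to FOXO4 while also phosphorylating FOXO4. If tethering is enough for colonies, the lysine mutation would make no visible difference. Clone all six, and label those four "activity not required in yeast; phosphorylation undetermined".

Transfect FOXO4 with each active kinase, its dead counterpart or empty vector, and verify similar expression. Immunoprecipitate FOXO4 and normalize its phosphoprotein stain to its total protein signal. From equivalent lysates, measure the fraction of input FOXO4 captured by immobilized recombinant 14-3-3 zeta.

Pursue every kinase whose active form lifts both values above both controls by more than your replicates vary. An unchanged stain only means that phosphorylation was not detected, as FOXO4 has many sites. Also check kinase binding to 14-3-3 by co-immunoprecipitation, but use it only to help order your transcriptional reporter titrations.

There is too little evidence to say how often yeast misclassifies a hit, so let these measurements decide for your six.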